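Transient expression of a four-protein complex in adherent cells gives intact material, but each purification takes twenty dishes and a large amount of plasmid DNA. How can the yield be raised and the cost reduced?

I would move to suspension HEK293 cells and transfect with PEI. At 2 million cells per mL, a 200 mL shake flask holds about as many cells as twenty confluent 15 cm dishes, with far less plastic and handling. This mainly makes scaling up cheaper, so also reduce the DNA per cell and balance the subunits.

Start with 293F or Expi293F cells above 95% viability, at 37°C, 8% CO2 and about 120 rpm on a 25 mm orbit. Transfect at 1 to 2 million cells per mL with 1 µg DNA per mL of culture and 3 µg linear PEI per µg DNA, in a medium that supports PEI transfection. Adding 2 to 4 mM valproate or sodium butyrate the next day often raises expression. Compare harvests at 48 and 72 hours.

Optimize in 20 to 30 mL cultures, judging by purified intact complex. Try replacing half the plasmid with cheap carrier DNA, which often costs little yield, and increase the share of the weakest subunit's plasmid. Put the affinity tag on that limiting subunit so that you capture fewer partial assemblies. Check the pellet and flow-through too, because poor extraction or capture may be the cheapest loss to fix.

Once the balance is known, consider combining the genes on one or two plasmids, each gene with its own promoter. With four separate plasmids, even premixed, many expressing cells can lack a subunit and make no complete complex, and extra DNA may only add toxicity. Efficiently transfected HEK293 cells may lose less this way, so before recloning, cotransfect four distinguishable fluorescent reporters and check by flow cytometry what share of expressing cells show all four.

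If you will need the same complex for many months, a doxycycline-inducible piggyBac pool nearly eliminates DNA costs after three to six weeks of setup. BacMam is better for liter-scale cultures or large constructs, although it requires insect cells to make the virus. Transient expression remains best if you change mutants frequently.

Without a CO2 shaker, keep the dishes, use PEI or calcium phosphate on HEK293T cells, and apply the same optimization. Whichever route you take, compare the first batch with your current material by size exclusion and an activity assay before scaling up.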